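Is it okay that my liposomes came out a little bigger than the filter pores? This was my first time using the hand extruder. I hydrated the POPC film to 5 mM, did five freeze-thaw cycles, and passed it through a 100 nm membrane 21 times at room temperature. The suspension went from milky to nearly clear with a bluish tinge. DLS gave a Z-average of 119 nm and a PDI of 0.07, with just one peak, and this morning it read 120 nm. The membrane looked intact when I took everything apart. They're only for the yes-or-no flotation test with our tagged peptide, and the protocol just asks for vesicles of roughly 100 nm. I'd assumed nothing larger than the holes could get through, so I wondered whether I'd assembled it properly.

Yes, that's a normal result, and your liposomes are ready to use. POPC extruded through a 100 nm membrane commonly reads about 110 to 130 nm by DLS. A single peak with a PDI of 0.07 means a narrow size distribution, which you wouldn't expect if lipid had leaked around the membrane, so you assembled it properly. The bluish tinge is just right, and 119 versus 120 nm is measurement noise.

Vesicles can end up larger than the holes because they're soft. They squeeze through as elongated shapes and round up on the other side. DLS also weights the average towards larger particles, which scatter much more light.

Keep them at 4 °C, ideally under nitrogen or argon, and use them within about a week. Don't freeze them now, as that would undo the sizing. For the flotation, run a peptide-only tube alongside, so you can show that any peptide in the top fraction was carried there by vesicles.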